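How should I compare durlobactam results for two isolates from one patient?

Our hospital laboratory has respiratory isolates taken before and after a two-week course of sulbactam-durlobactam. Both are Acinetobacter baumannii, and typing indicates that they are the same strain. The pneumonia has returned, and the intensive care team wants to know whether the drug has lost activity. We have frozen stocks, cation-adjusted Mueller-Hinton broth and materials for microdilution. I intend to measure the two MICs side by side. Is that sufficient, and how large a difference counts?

Best answer: Your plan is sound, and a reproducible fourfold rise counts as a real change.

There is a situation in which broth misses acquired durlobactam resistance. In Mycobacterium abscessus, loss of PonA1 can increase the agar MIC more than sixteenfold with little or no movement in broth, so those isolates should be compared on agar. You have Acinetobacter, however. Here durlobactam mainly protects sulbactam from β-lactamases, and the breakpoints for the combination were established using broth microdilution. The mycobacterial behavior is no reason to depart from that method.

Proceed in the standard way:

1. Subculture both stocks overnight and confirm that they are pure.
2. Prepare twofold sulbactam dilutions in your Mueller-Hinton broth, covering about 0.25 to 64 mg/L. Hold durlobactam at 4 mg/L throughout the series, and leave wells for growth and sterility controls.
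3. Match each suspension to a 0.5 McFarland standard and dilute to a final density of about 5 × 10^5 CFU/mL. Put the recommended control strain, A. baumannii NCTC 13304, in the same run.
4. Incubate at 35 °C in ambient air for 20 to 24 hours.
5. Provided the controls are acceptable, record the lowest concentration that inhibits visible growth.
6. Interpret each value with the current CLSI table. Then divide the post-treatment sulbactam MIC by the pretreatment one. A single doubling falls within normal variation, while anything larger should be confirmed on another day.

If the rise holds up, sequencing may explain it. Changes in PBP3, the main target of sulbactam, and acquisition of a metallo-β-lactamase such as NDM are recognized causes.

If both values are susceptible and within a dilution of each other, report exactly that. You do not need an agar test to support the result, and the team can go on to consider other reasons for the relapse.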